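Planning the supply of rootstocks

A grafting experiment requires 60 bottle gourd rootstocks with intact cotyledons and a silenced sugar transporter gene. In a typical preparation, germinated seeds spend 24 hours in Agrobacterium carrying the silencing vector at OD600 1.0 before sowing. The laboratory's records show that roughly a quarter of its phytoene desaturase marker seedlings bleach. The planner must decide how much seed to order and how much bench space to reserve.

Lower the suspension to OD600 0.4 and remeasure the yield before ordering. A density of 1.0 suits leaf infiltration, but during a day-long seed soak it can cut silencing severalfold, so the existing records may greatly inflate the order. Use a stock volume equal to final volume × 0.4 ÷ stock OD600, and simply soak, without vacuum or surfactant. Because evidence for the exact optimum is limited, check replicate batches from 0.2 to 1.0. Divide 60 by the best fraction of treated seeds yielding usable silenced rootstocks, then allow extra for failed grafts.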